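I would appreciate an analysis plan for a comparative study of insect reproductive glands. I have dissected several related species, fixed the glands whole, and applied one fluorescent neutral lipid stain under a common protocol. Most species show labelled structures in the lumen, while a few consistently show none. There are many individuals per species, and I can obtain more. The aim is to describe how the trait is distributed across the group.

Accept the clear positives, and provisionally list every other species as unknown. An intact wall can stop stain from reaching the secretion in some species, so even perfectly consistent negatives may be false. Nobody has a reliable rate for this, and you will need to check your own animals.

Use the extra specimens to bypass the wall. Nick the epithelium of fixed glands, repeat the stain, and look next to the cut, making sure by transmitted light that the contents have stayed put. Handle a known positive identically to verify that its structures persist. Open the tissue mechanically, as chemical permeabilization can remove lipid.

Support this with differential interference contrast imaging of the lumen and a chemically distinct dye on opened glands, such as LysoTracker Deep Red at 1:100 for an hour, which is not itself lipid-specific.

Move a species to present if its exposed structures take the neutral lipid stain. Move it to absent only if both dyes are negative and no similar structures are visible without labels. Otherwise it remains unknown. Report each observation, and define absence as no detectable neutral lipid structures.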